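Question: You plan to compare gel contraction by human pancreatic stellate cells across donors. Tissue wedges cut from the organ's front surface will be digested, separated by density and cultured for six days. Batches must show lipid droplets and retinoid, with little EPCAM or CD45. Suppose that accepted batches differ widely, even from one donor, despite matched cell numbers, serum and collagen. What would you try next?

Model answer: The batches are called equivalent because they meet a marker rule, yet nothing shows that only one cell type meets it. Any untested lineage with those traits would be counted as the intended one. Acta2 illustrates this: it identifies activated fibroblasts in mammalian hearts, but in resected zebrafish hearts prevented from regenerating, it appears on cells lacking a fibroblast reporter.

Here the wedges include the mesothelial covering. In mice, mesothelium can form about a third of a stellate preparation that passes these checks. If that happens in human material, which remains to be checked, each gel holds fewer stellate cells than assumed, and composition could be mistaken for a difference in contractility.

I would measure MSLN and UPK1B against the fibroblast gene DPT on day six, and count GPM6A-positive cells, validating the stain on surface mesothelium in sections. I would then ask whether that fraction tracks contraction. Mouse cultures are purified by adding SCA1 selection, but SCA1 has no direct human ortholog. For mixed batches I would therefore validate a human fibroblast marker, sort, and confirm loss of MSLN and UPK1B with retention of DPT before repeating the gels.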